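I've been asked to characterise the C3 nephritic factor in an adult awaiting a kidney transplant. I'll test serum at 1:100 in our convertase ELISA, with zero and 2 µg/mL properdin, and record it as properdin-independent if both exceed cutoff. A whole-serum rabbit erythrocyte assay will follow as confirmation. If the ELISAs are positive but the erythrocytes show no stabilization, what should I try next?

I'd be comparing two tests that contain different amounts of a modifier, with one reduced to pass or fail. Something partly suppressed can still pass a binding test yet be silent in a functional one, without either test being faulty.

My wells would hold less properdin than circulates. Inhibited nephritic factors, which probably compete with properdin, often still bind above cutoff there while showing nothing in whole serum. I could wrongly record an independent antibody, or dismiss it as a binder without activity.

Two positive wells don't establish independence, so I'll leave the subtype undetermined and repeat the functional time course with and without Salp20, a properdin blocker, added at 6.25 µg per mL of undiluted serum. I'll score the blocked arm at about 50 and 60 minutes, once its control lysis has subsided. Activity only in that arm would indicate an inhibited antibody, which I'd confirm with purified immunoglobulin in normal and properdin-depleted serum. For support, I'll titrate properdin from zero through 0.5–4 µg/mL and beyond, comparing half-maximal inhibition with functionally typed references.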